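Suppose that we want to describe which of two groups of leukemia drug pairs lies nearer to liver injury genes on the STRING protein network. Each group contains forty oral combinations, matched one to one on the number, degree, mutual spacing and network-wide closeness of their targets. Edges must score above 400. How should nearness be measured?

A derived score can favor a group for an incidental trait. In ion-conductance microscopy, for instance, a weakly charged layer on a strongly charged support reads too thick, because charge alters the probe's hovering gap. Likewise, synergistic anticancer pairs without warnings tend to lie nearer to both disease and toxicity genes than antagonistic, flagged pairs, possibly because their targets are more numerous or central.

That bias requires the groups to differ in those traits, and ours are matched on them. Neither starts nearer to everything.

Use ordinary separation, s = d_AB − (d_AA + d_BB)/2, from mean nearest-neighbor path lengths between and within the target and liver sets. Compare the matched values, and report the lower group as nearer, which describes position rather than risk.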